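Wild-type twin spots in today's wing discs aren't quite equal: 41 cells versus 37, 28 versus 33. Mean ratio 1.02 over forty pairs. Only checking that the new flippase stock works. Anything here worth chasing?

No, there's nothing to chase. A mean ratio of 1.02 over forty pairs is what you'd expect from wild-type twins, and differences like 41 versus 37 or 28 versus 33 arise from ordinary variation in division timing, occasional cell death and counting error.

You're getting plenty of paired clones, so the flippase works. Note the heat shock conditions and larval age, keep these counts as a wild-type baseline, and go ahead with your experiment.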